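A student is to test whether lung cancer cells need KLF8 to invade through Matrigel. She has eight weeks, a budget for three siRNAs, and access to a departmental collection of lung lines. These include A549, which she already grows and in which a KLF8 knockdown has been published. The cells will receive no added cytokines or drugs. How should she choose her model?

One option comes with familiarity and a precedent, and neither tells her how much target it holds. A loss-of-function experiment needs something to lose, yet the usual validation can pass without it: relative qPCR defines even a trace as one, and an antibody can recognise the wrong protein. If she picks a line with next to no KLF8, unchanged invasion would make the gene look dispensable, while reduced invasion would probably be off-target.

The convenient line is just such a case. Untreated A549 cells have KLF8 mRNA at less than about half a part per million, so siRNA there is unlikely to be informative.

She should therefore begin with untreated or vehicle controls from several RNA-seq studies of each available line. Unrelated studies are best, because they weren't selected for a finding about KLF8. For each sample she calculates 1,000,000 × KLF8 / the protein-coding total, and sets aside lines consistently below one. She then tests the shortlisted stocks by intron-spanning qPCR, with positive, no-reverse-transcriptase and no-template controls. A Ct in the mid-thirties, or some five or more cycles later than the housekeeping gene TBP, counts against a line. She orders the siRNAs once a stock shows clear RNA and, with a validated antibody, protein.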